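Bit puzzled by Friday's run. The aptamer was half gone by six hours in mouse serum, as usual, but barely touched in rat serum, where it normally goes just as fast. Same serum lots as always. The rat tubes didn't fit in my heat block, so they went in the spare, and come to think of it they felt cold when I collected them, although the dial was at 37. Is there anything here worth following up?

Only the spare heat block, which probably wasn't heating. Nucleases work much more slowly in the cold, and tubes at 37 °C shouldn't feel cold to the touch.

Set it to 37, give it half an hour and check a tube of water with a thermometer. Look for a separate heat switch or a timer that cuts out, and label the block if it's faulty. Note the temperature problem against Friday's rat data, exclude them and rerun in your usual block with a mouse tube alongside. I'd expect the usual half-life to return.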